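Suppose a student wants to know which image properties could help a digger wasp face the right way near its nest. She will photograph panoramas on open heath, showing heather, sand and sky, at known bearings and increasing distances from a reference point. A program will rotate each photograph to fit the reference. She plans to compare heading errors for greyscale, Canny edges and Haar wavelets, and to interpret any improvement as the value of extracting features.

Question 1. Why would beating greyscale be insufficient for her interpretation?

Answer. A much simpler change might produce the same improvement. In a simulated tussock habitat with level, unobstructed views, raw greyscale is close to the worst performer. With its sky zeroed, it rivals Canny edges and exceeds wavelets at 1°/px, although no features have been extracted. Her photographs also contain sky, so she needs to know what adjusted pixels can achieve before assigning any value to features.

Question 2. How should she choose a pixel baseline for real heathland?

Answer. She should mark the sky with a mask and examine it, making sure that bright sand has not been included. She should then select a few dozen photographs with known bearings, taken far enough from the reference to cause some wrong matches. She runs these in three forms: unchanged, with sky pixels replaced by zero, and with sky pixels replaced by the mean intensity of the terrain. The reference always receives the same treatment as the test photograph. Both replacements are worth trying because zero has not been shown to be the ideal value. The form with the fewest failures is the one to keep.

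Question 3. How should she run the full comparison and decide what it shows?

Answer. For every encoding, she can find the sideways distance at which 10% of positions have a heading error over 22.5°. She should do so at 0.5, 1, 2 and 4°/px, first with a level camera, then with 5° and 10° of pitch and roll, and finally with an obstruction. She should expect different winners and keep the conditions separate, listing raw and sky-adjusted pixels for each.

Where edges or wavelets outscore the stronger pixel baseline at matching resolution and conditions, she should conclude that they help. Where they outscore only the weaker one, she should conclude that pixels do the job at least as well.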